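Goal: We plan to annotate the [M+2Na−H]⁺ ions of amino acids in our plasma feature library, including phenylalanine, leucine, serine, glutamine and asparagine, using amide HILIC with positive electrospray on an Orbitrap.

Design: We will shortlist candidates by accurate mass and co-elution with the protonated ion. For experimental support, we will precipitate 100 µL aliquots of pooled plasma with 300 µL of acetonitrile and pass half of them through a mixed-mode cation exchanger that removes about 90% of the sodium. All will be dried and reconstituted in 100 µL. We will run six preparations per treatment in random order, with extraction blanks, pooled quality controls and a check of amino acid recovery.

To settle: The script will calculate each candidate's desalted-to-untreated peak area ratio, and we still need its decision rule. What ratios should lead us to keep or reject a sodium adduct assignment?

The sodium we remove from the plasma is not necessarily the sodium that makes these ions. The adducts form in the electrospray, from whatever arrives with the amino acid at that moment. On an amide column, injected sodium is retained and elutes as its own band, so it can be well separated from phenylalanine or leucine while overlapping a more polar amino acid. Meanwhile, solvents, additives, glass bottles and the LC itself supply sodium throughout the gradient, and our cartridge does nothing to that supply.

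A real adduct eluting away from the sodium band could therefore give a ratio near one. A real adduct within the band might fall sharply, but even that is uncertain, because a tenth of plasma sodium is still about 14 mM before extraction losses. Removing salt also relieves ion suppression, which could hold the signal steady or raise it.

A low ratio is ambiguous too. The exchanger can retain amino acids along with sodium, and our recovery check should reveal that. However, it cannot tell us whether an unrelated compound with the candidate's mass was retained, which would look just like successful desalting. Random order and pooled controls deal with drift, and the blanks deal with contaminants from the cartridge, so we need not worry much about those. Six preparations will make each ratio precise without making it diagnostic.

What would identify the ion is showing that the amino acid itself produces it under the same spray conditions. An isotopically labeled version elutes with the native compound and meets the same sodium, wherever that sodium came from. We would expect both to form the adduct in nearly the same proportion.

We are confident that no desalting ratio can serve as a general cutoff, so the script should not keep or reject on it. We should instead spike untreated extract with carbon-13 labeled amino acids at roughly native concentrations. We keep an assignment when the native and labeled candidates both lie 43.9639 above their protonated ions, share a peak shape, and show adduct-to-protonated ratios that agree within replicate scatter. We reject it when the native candidate is strong but its labeled partner is absent despite a good protonated signal, and leave intermediate cases unresolved.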